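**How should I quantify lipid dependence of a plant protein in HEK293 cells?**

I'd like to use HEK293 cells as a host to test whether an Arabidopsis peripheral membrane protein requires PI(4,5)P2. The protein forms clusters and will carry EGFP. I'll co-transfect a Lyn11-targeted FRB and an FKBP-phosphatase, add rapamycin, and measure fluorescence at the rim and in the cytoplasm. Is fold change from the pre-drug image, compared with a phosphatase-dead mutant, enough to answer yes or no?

You also need to see your protein in cells that have no FRB construct. In COS-7 cells, the Lyn11-FRB anchor lowers the membrane localization of at least one oligomerizing lipid binder before any drug is added. Whether that extends to your protein or host isn't established, and your design would miss it. The mutant control contains the same anchor, while fold change discards the starting level.

1. Transfect your protein alone and with the anchor. Keep total DNA and time after transfection equal, and compare cells with similar expression. Don't add lipid reporters to these wells, since several also reduce that other protein's localization.

2. Without rapamycin, measure the mean rim intensity M and mean cytoplasmic intensity C. Compute L = 100 × M/(M + C) and compare the values as they stand. This is the comparison that determines how you read everything else.

3. Score free EGFP the same way, because a soluble protein doesn't give zero. Total release would only take your normalized trace down to roughly 100 × L(EGFP)/L(baseline) percent.

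4. If the anchor makes no difference and L is comfortably above EGFP, proceed with rapamycin. You will be testing whether the protein stays bound over minutes, so a negative leaves recruitment and assembly open.

5. If the anchor reduces L, try a smaller amount or a different tether. Neither is known to solve this, so check that L recovers and rapamycin still releases a PI(4,5)P2 reporter.

6. Follow up a weak or absent response without the anchor. Co-express constitutively active 5-phosphatase IV for 14 hours, and compare with inactive enzyme and your protein alone. In parallel wells, confirm that a PI(4,5)P2 reporter comes off and a phosphatidylserine reporter stays on. Loss with the active enzyme only supports lipid dependence, though it may be indirect.

If step 2 shows a drop, don't answer "no" from a flat rapamycin trace. Base your call on step 6.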